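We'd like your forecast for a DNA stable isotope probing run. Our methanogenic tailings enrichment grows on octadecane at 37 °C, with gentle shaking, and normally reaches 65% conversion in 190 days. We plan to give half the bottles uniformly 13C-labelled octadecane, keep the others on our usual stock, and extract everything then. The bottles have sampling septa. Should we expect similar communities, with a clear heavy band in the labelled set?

Many would worry about octadecane being a solid wax, but it melts well below your incubation temperature.

The weaker assumption is that groups of the same age will have reached the same stage. When one develops more slowly, a single inspection turns its lateness into an apparent defect. Brain slices from aged rats show this: they seem deficient at weakening synapses a few hours after cutting, then largely catch up with younger ones.

Your unlabelled history sets the inspection time. If the labelled bottles are behind, expect a faint heavy band and community differences that really reflect growth stage. You could wrongly exclude an important degrader.

On uniformly labelled hexadecane, methanogenic cultures can run a month or two late, although the normal carbon isotope effect is tiny. No cause is established, and it doesn't happen with every substrate. For octadecane I therefore suspect a delay but can't promise one. Methane curves from both treatments would settle it.

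Use those septa, subtract methane from substrate-free bottles, and harvest each treatment at 65% of theoretical yield, leaving room for up to 380 days. If the curves coincide, keep your shared date. If regular sampling proves impossible, try controls near days 170, 190 and 220 and labelled bottles near days 200, 265 and 325, then choose pairs by their conversion at harvest.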